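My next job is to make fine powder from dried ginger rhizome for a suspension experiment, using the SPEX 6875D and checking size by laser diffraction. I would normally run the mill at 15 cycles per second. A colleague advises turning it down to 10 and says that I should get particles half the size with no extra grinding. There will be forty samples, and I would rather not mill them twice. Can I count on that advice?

For ginger I can't count on it, although it is solid for dried, unroasted ginseng in this mill. There, 10 cycles per second roughly halves the diameter compared with 15, reaching about 15 µm in four cycles of 3 to 4 minutes. Grinding longer at 15 doesn't get there. But that optimum is narrow, and it hasn't been established for other tissues.

What I can rely on is choosing the rate by measured size. Simply keeping 15 and extending the timer could leave me stuck with needlessly coarse powder.

I'll take eight equal loads from one ginger batch and run two apiece at 8, 10, 12 and 15, in mixed order, for four 3-minute cycles. Using identical diffraction settings, I'll compare the surface-weighted mean, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. I'll also look at the 90th percentile for leftover grit.

If the finest rate beats 15 by more than my duplicates disagree, I'll switch to it. Otherwise I'll stay at 15. Then I'll find the shortest run beyond which size no longer drops and use it for all forty.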